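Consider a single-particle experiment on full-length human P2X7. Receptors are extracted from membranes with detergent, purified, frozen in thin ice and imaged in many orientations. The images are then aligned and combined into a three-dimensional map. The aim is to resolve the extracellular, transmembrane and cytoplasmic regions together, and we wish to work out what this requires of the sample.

A map averages particles, so each region's density scales roughly with the fraction holding it in the same position. One region can therefore vanish while others stay sharp.

In human P2X7, cytoplasmic density depends on the cholesteryl hemisuccinate (CHS) supplied during extraction, although the mechanism is uncertain. The rodent dose of 8 mM can leave it weak or absent while the remainder reconstructs normally.

It follows that the remedy belongs at solubilization: use about 17 mM CHS with 40 mM dodecyl maltoside. That value is empirical, so check the fraction of complete particles by 3D classification.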